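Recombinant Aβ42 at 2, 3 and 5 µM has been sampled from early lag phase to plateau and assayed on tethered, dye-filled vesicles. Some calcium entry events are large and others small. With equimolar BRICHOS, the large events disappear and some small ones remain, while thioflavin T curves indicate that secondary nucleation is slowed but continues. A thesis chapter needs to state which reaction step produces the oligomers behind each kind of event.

Start with what each vesicle records. When samples are diluted until only 10–20% respond, most events reflect one particle, so the populations add: H(n,t) = a(t)A(n) + b(t)B(n). Here n is ions per event, and A and B are normalised histograms from times when large or small events dominate. Fitting yields the counts a and b.

Each count reflects production, loss and retained activity. Partly blocking secondary nucleation removes part of one production route, so it should leave some events at the inhibited reaction's own half-time. Losing every large event requires something more, plausibly neutralisation after formation. Since that can affect oligomers of either origin, sensitivity to BRICHOS cannot identify the route.

What distinguishes the routes is that secondary production needs fibrils. It follows that large events are mainly primary if a rises before fibril mass, stays low when 2% seeds remove the lag, and survives an unrelated secondary-nucleation inhibitor. Small events are secondary if b does the opposite, despite their partial resistance to BRICHOS. Test neutralisation by adding BRICHOS to preformed aggregates, and assign origins only where the results agree.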